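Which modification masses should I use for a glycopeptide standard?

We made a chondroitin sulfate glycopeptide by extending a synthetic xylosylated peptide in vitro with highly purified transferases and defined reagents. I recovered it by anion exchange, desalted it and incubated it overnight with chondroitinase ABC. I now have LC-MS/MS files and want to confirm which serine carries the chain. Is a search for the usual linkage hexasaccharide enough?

Yes, the usual search suits this sample. Allow 993.2809 Da on serine for the unsaturated hexasaccharide, along with 1073.2377 and 1153.1945 Da for its singly and doubly sulfated forms. Confirm each match from its precursor mass and glycan fragments. To assign the site, look for backbone fragments that retain sugar and distinguish the candidate serines.

That search becomes unreliable when glycosaminoglycans are collected from something like conditioned medium. There, anion exchange also concentrates DNA and RNA released by the cells, and these can inhibit chondroitinase ABC so much that the main remnant is an octasaccharide, 379.1115 Da heavier. Such preparations call for a nuclease before the lyase, or a search that includes longer remnants.

Your glycopeptide was assembled from purified components, so the column had no load of cellular nucleic acid to concentrate. Anion exchange does not cause the inhibition by itself. With active enzyme at a normal dose, you can expect mainly hexasaccharides, and there is no reason to add benzonase or repeat the preparation. Go ahead with the files you have.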